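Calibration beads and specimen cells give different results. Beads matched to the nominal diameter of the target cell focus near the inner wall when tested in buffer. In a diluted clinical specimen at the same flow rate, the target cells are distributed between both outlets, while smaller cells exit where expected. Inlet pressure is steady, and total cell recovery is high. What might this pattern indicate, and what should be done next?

The likeliest cause is residual specimen viscoelasticity, which can displace larger cells without disturbing inlet pressure. Alternatively, the targets may be smaller, more variable or more deformable than the beads, or the sample may be too crowded.

Run the beads in cell-free specimen supernatant at the same dilution, and run washed cells in buffer. If the beads lose focus and the washed cells regain it, the fluid is responsible. Add two washes at 300 to 400 g for 10 minutes each.

If the beads still focus, dilute the cells another fivefold to test crowding, and measure targets from both outlets. Smaller targets in the outer fraction indicate a cutoff problem, while similar sizes suggest deformability. Retune the flow using real cells, and move to a shallower channel if they remain unfocused.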